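A measurement that combines unlike components can stay nearly level while one of them shifts sharply. Unaffected components water the shift down, and contrary ones subtract from it.

This can happen across time. People who have practised responding to a repeating series of targets slow down when the series changes, but soon begin to adapt. Their average over the new block probably hides part of the initial cost, so each repetition should be examined.

It can also happen across space. In cells lining blood vessels, the protein DLC1 prevents the molecular switch Rho from turning on at the cell's underside. Extracts of whole cells miss this, because they include active Rho from everywhere else.

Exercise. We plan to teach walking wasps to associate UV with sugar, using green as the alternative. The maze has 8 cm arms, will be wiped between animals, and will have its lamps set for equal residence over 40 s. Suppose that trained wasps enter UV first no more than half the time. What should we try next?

Solution. Residence combines an initial decision with subsequent lingering, so an even total need not mean that either is even. First entry is the brief early event, like the reaction to a changed series, and residence is the whole-cell extract. Here, moreover, adjusting the lamps can set the components against each other: a light that detains animals gets dimmed until fewer approach it. This probably explains why only about a third of honey bees enter time-matched UV first. If wasps are similar, real learning could look like guessing.

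That is only a suspicion for wasps, so test it. Count first entries in untrained animals given the same light exposure, and plot arm occupancy each second. Curves that part and then cross would reveal cancelling biases. Judge the trained wasps against these controls. For the next experiment, calibrate on first entry itself, fitting it against log intensity ratio and confirming the 0.5 point with unused wasps.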